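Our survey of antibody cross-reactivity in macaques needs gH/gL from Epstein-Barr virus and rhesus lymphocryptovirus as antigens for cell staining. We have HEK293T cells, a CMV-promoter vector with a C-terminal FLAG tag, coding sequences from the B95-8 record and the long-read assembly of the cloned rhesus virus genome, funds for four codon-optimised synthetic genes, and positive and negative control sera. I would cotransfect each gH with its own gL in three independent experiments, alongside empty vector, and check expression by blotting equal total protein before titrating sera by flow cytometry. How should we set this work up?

Cell staining depends on folded gH/gL reaching the surface, so we should first ask whether anything would keep it inside. Without gL, gH is largely retained in the endoplasmic reticulum, but each gH will have its own partner, and neither complex should need gp42 for export. Codon optimisation should also ease the poor expression that native herpesvirus genes can show outside an infection.

A wrong sequence would be more costly, since synthesis would copy the error and we can afford only four genes. However, B95-8 is a functional virus whose large deletion spares both genes, and the rhesus sequences come from a long-read assembly of a cloned genome. A residual insertion or deletion is possible, but nothing here suggests a disrupted reading frame.

Could FLAG interfere? On gH it sits on the cytoplasmic tail, away from serum antibodies. On gL it is exposed and might disturb a nearby epitope, though that is unlikely to erase a polyclonal response. The subunits differ enough in size for one blot to show both. That blot cannot establish surface display, but staining intact cells with the positive sera will.

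Macaque antibodies might also bind the human cells themselves, which the empty-vector cells will reveal for each serum. Unequal expression could make one antigen look brighter, but titration curves with positive controls let us judge recognition without relying on brightness at a single dilution.

We can go ahead as proposed. We order the four genes with their signal peptides and the gH membrane anchors intact, in frame with FLAG, and cotransfect each matched pair alongside empty vector. At about 48 hours we confirm expression by blot, then titrate the sera on unpermeabilised cells, across the three independent experiments.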